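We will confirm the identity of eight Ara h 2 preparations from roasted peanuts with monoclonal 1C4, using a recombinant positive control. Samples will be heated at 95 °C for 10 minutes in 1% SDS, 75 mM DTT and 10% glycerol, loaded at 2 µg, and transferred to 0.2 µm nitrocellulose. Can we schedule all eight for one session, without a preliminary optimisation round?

Review: Many readers would worry about so small a protein passing through the membrane, but the 0.2 µm pore size suits it.

A subtler issue is that one monoclonal must recognise both the control and a natural form. Detectors can under-report forms unlike their standard, as a DNA dye does with phage T4, probably because of its sugar-bearing bases. With 1C4, roasted-peanut Ara h 2 can stay blank beside a positive recombinant, which would make sound preparations seem to fail.

That failure occurs in non-reduced samples, however. Yours will be heated in 75 mM DTT, the condition under which this antibody detects the natural protein. Schedule the single session as proposed, probe at 1:1,000, and score each preparation for the two isoform bands near 16–18 kDa.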